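What else goes missing?

Immunologists lower Sec22b to interrupt deliveries from the endoplasmic reticulum. Endosomes carrying a peptide-trimming enzyme can vanish too, possibly by misrouting, so poor antigen presentation may be blamed too heavily on the interrupted deliveries.

Mutating every aromatic residue in TDP43's disordered segments prevents this protein's droplets, but also removes tryptophans that independently assist RNA splicing. Droplets then seem more important than they are. Both experiments bundle two losses together.

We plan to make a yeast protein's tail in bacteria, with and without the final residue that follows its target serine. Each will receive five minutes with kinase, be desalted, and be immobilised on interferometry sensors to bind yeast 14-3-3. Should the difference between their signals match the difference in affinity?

One alteration precedes two steps, and if it harms both, the readout credits everything to the second.

- The deletion matches the knockdown or aromatic substitution.
- Binding matches delivery or droplets.
- Phosphorylation matches the endosomes or the tryptophans' other task.

Less phosphate would mean fewer usable tails, exaggerating the apparent binding defect.

Suspect a mismatch, though yeast needs its own check. In a channel tail, this deletion slows phosphorylation and looks null in cells, yet the phosphopeptide binds only 3- to 23-fold more weakly, outperforming a functional relative. Load synthetic phosphopeptides instead, and fit full concentration series, starting from 3 to 25 times the parent's Kd for the mutant. Quantify the five-minute phosphorylation separately.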